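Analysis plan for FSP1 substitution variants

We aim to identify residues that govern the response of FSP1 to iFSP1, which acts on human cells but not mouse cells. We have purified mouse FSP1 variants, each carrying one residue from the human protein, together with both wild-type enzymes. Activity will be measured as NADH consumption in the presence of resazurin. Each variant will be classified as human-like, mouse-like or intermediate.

Scoring any inhibition at 30 μM as human-like would misclassify unchanged variants, because purified wild-type mouse FSP1 should itself lose about two thirds of its activity there. Its IC50 is approximately 13 μM, against 0.33 μM for human. Since these values may vary with construct and conditions, we will first titrate both wild types in our assay. Variants will be screened at √(IC50 human × IC50 mouse), expected near 2 μM. Class boundaries will come from the reference curves and their variation between runs, and intermediate variants will receive full titrations.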